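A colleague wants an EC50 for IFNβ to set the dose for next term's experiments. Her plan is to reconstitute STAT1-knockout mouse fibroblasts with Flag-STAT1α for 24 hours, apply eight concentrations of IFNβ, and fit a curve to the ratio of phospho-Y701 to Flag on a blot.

She should first compare zero and saturating IFNβ. Transfected STAT1 can be phosphorylated without interferon, even without the receptor subunit IFNAR1, which could flatten her curve. Only unquantified blots from one mouse fibroblast setting show this, and constructs work well in some other cells, so she must test her own. If the baseline is high and induction weak, less plasmid is worth trying, though success isn't assured. She should fit the curve only once the baseline is low and induction clear. Failing that, she should measure endogenous STAT1 in wild-type fibroblasts.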